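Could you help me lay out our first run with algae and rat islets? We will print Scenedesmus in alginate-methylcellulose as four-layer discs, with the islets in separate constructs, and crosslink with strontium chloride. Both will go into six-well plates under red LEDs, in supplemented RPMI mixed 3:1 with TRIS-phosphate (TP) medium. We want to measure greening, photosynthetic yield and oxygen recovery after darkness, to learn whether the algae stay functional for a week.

The most important step is to give the algal discs five minutes in TP between the strontium and the co-culture medium. Without it, they look normal on printing day, fail to grow, and lose all detectable photosynthetic yield within four days. Screening the ingredients is a poor safeguard, because in practice most of them seem compatible with the algae. The soak prevents the failure, although the reason has not been worked out.

1. Prepare TP with 0.75 g/L sodium nitrate instead of ammonium chloride. Bench experience is that ammonium chloride harms the mammalian cells, while islets tolerate a soak in the nitrate version.

2. Have the TP and the blend ready in the hood before you print. Include at least three algal discs to be cultured alone in the blend and three to remain in TP, as references.

3. Crosslink for ten minutes in 70 mM SrCl₂, and remove the bath.

4. Immediately submerge the discs in TP and time five minutes. A 30-second rinse will leave you with only about a fifth of normal yield. Use TP itself, as plain buffer is not an established replacement.

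5. Replace the TP with co-culture medium, except in the TP reference wells.

6. Position the islet constructs so that they touch the algal discs as little as possible, since experience shows that direct contact harms the algae. Start the red light.

7. Record greening and photosynthetic yield on days four and seven. For oxygen recovery, darken the wells, restore the light, and follow the rise.

Soaked algae cultured alone stay viable for at least a week, but their yield can need four to seven days to reach normal. They also restore oxygen after darkness, though more slowly, so leave enough recording time. Keep the plates running through any low early readings, and make your assessment on day seven.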